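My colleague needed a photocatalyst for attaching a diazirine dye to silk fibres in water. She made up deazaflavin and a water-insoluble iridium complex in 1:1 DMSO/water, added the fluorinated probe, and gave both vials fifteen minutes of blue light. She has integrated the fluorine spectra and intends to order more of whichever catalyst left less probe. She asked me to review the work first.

The order should wait for another deazaflavin run. Identical solvent looks fair, but DMSO is a reactant for illuminated deazaflavin: it becomes dimethyl sulfone, and the catalyst degrades more quickly in the process. Her vial may consequently underrate how deazaflavin would perform in the silk bath. She should remake it in aqueous buffer, with stock carryover of about 2% as the sole DMSO, keeping the lamp and concentrations unchanged, and judge deazaflavin on that. The shortfall is not well quantified, but comparing the old and new vials will give her an indication.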